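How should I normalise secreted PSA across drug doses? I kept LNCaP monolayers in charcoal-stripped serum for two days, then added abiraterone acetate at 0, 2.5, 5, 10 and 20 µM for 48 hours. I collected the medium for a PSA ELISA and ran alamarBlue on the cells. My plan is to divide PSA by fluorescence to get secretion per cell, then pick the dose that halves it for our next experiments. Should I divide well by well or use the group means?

Best answer: Change the denominator first, and use DNA content or cell counts.

Fluorescence depends on both the number of cells and how much dye each one reduces. In androgen-deprived monolayers on your schedule, abiraterone acetate can push the signal up with dose while DNA and ATP hold steady or dip. You would be dividing by cells that are not there, especially at 10 and 20 µM. That exaggerates PSA suppression and could lead you to pick too low a dose.

Here is how to run the repeat.

1. Find a seeding density and dye incubation within the linear range, starting from 3% reagent for two hours.
2. Plate vehicle controls in complete and stripped serum. Compare drug wells with the stripped vehicle, because stripping itself lowers fluorescence, DNA and ATP.
3. Add cell-free wells with drug and dye. These reveal direct chemical interference, but cannot detect a change in how cells handle the dye.
4. At every dose, collect medium for PSA, look at morphology, and measure DNA, ATP and fluorescence in matched wells.
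5. Subtract blanks, express each readout as a fraction of vehicle, and calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.
6. Divide each well's PSA by its own DNA, express that relative to vehicle, and choose your dose from this curve. Your original calculation would give values too low by a factor of R.

If R stays above one in independent repeats, report increased reducing activity per unit DNA. Any claim of growth needs more DNA or cells, and any claim of killing needs a death assay.

The evidence for this effect comes from one laboratory, so measure R at each dose yourself instead of borrowing a correction factor.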